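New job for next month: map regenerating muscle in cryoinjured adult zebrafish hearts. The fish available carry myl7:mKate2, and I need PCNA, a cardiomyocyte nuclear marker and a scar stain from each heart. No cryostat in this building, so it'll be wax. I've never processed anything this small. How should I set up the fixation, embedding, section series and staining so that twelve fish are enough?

Twelve is workable for one time point or two groups of six, if serial sections let each heart supply every stain. Seven days post-injury suits proliferation.

1. Remove hearts with the bulbus attached for handling, rinse out blood in heparinised PBS, and fix in 4% paraformaldehyde overnight at 4 °C.
2. Orient in 2% agarose and tint with eosin so you can find them. Use 30 minute graded ethanol steps, two 15 minute xylenes and three 45 minute waxes. Practise on spare hearts first.
3. Cut the whole ventricle at 5 µm, dealing sections across eight charged slides so each samples the entire wound.
4. Stain one slide with AFOG after Bouin's treatment, giving blue collagen, red fibrin and orange muscle.
5. Retrieve the next in citrate, pH 6, at 95 °C for 20 minutes. Apply mouse anti-PCNA (PC10, about 1:500) and rabbit anti-Mef2 (about 1:100) overnight, then Alexa 488 and 647 secondaries and DAPI.

Keep antibodies out of red, because mKate2 can survive wax. Check a retrieved, unstained section in all channels. Surviving signal can outline muscle; otherwise use the adjacent AFOG.

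For each fish, score the PCNA-positive fraction of Mef2 nuclei within 100 µm of the wound on at least three sections, and scar as a percentage of ventricular area across the series.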